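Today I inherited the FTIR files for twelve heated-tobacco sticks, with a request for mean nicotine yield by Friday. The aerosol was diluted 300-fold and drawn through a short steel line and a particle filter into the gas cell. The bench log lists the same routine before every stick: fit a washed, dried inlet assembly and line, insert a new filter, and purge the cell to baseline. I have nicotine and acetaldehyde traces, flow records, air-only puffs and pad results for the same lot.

These traces arise as each puff is diluted and carried to the cell, so they show only the nicotine that survives the journey. When consecutive sticks share a line and filter, deposits can accumulate, take up nicotine and let it go slowly. Its peak then shrinks and trails the volatile gases, and I would keep only the first few sticks.

Here, though, the path was replaced before every stick. The twelfth met surfaces as clean as the first did, so deposits could not grow across the series. I can use all twelve and take the ordinary average.

1. I will check the calibration and flow records, excluding a stick only for a documented fault.
2. I will take each stick's background from the baseline just before its first puff.
3. I will convert nicotine from ppm to mg/m³ by multiplying by 162.2 and dividing by the molar volume in litres per mole, at the temperature and pressure used to state the flow.
4. I will calculate Y = Q × ∫(C − background) dt. With total diluted flow Q in m³/min, diluted concentration C in mg/m³ and time in minutes, Y is in milligrams. Using peak concentration throughout would give only an upper limit.
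5. I will integrate through the tail, noting where it falls below our quantification limit, since this much dilution can hide some of it.
6. I will inspect the air-only puffs for carryover and compare the yields with the pad results, because even an unused filter can catch nicotine carried in droplets.
7. I will report the mean, standard deviation and number of sticks, together with the puffing regime, dilution and cleaning routine.

Friday's report needs no cutoff based on stick order. Imposing one would only throw away valid replicates.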